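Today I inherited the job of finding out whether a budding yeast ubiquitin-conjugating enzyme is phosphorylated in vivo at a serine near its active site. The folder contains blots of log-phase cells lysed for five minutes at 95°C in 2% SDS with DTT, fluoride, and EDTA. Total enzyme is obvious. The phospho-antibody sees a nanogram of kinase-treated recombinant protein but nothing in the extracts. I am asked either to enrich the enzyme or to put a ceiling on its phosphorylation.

The cells went through hot SDS extraction, whereas the standard went straight onto the gel. That extraction can cost a phospho-signal without removing the total band, inhibitors notwithstanding. I therefore cannot calculate a ceiling, and enriching those lysates might just concentrate protein that no longer reacts.

I will freeze paired pellets from one flask and give one the old treatment. The other gets 300 µl of cold Triton lysis buffer with inhibitors and three one-minute rounds with 0.5 mm glass beads, resting on ice between rounds. After adding sample buffer, I will boil half and leave half unheated. Then I will run 50 µg of each and compare phospho-to-total ratios.

A band confined to the unheated lane means I stop boiling. A band in both bead lanes alone points to something else about the old extraction. Either must vanish in a viable serine-to-alanine mutant. Three blanks would send me to a spike-in before lysis.

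The precedent is thin and does not establish that heat strips phosphate, so my own gel must decide.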